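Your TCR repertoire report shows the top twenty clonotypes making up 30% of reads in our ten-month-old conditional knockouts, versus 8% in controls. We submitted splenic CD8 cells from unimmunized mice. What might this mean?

The knockout CD8 pool is more oligoclonal, most likely because reduced thymic output or survival has driven compensatory proliferation. That can bring forward the clonal expansions normally seen in much older mice, without any immunization. If your knockouts have lost naive cells, I'd first suspect that the large clones escaped deletion, since rare undeleted cells can outgrow disadvantaged mutants and refill the CD44-high pool.

Other possibilities are a response to self antigen or infection, or a direct role for the gene in restraining proliferation. Lymphoma is less likely unless one clone dominates, particularly with an enlarged spleen or thymus.

Start with the individual mice, since one animal can drive the average. Check that cell inputs were comparable and downsample to equal depth, using UMIs if available, because low input exaggerates clonality. Similar CDR3s across mice, encoded by different nucleotide sequences and absent from controls, would suggest a shared antigen.

The most useful next experiment is genomic PCR for floxed and deleted alleles in sorted naive and CD44-high cells, both CD8 and CD4. If the expanded subset is largely undeleted, your result points to mutant cells failing to persist or compete. At the same time, run flow cytometry for CD44, CD62L, CD122, CD49d and PD-1, with absolute counts. CD44-high, CD122-high, CD49d-low cells favour homeostatic expansion of either mutants or escapers, whereas high CD49d and PD-1 suggest antigen exposure.

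Simply having fewer naive cells could explain your result, so for further sequencing, submit equal numbers from each subset. Include mice aged eight to twelve weeks, checking deletion in their subsets too, and examine their thymuses. An already narrow naive repertoire would point to development, while a normal one would favour later peripheral expansion.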